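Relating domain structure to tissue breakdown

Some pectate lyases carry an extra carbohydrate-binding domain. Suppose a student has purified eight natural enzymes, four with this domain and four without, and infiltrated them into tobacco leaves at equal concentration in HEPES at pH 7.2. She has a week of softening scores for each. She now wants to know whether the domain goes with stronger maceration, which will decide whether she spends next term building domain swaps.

These scores cannot yet answer her question. Buffer pH can determine whether a lyase macerates at all, so an apparent domain effect may only reflect which group works better at 7.2. She should first follow polygalacturonate cleavage at 235 nm from pH 3.8 to 10 for every enzyme. She should then dialyze each into phosphate-free buffer at its optimum and reinfiltrate, with protein and calcium equalized, beside its own dialysate. Softening beyond that control is the score to compare between groups. Because leaf evidence is limited, she should repeat the HEPES treatments alongside.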